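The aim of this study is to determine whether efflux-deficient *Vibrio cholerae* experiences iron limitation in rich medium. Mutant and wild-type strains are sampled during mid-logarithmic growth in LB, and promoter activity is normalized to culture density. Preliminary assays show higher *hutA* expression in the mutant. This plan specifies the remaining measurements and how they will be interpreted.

The customary analysis takes one induced Fur target, reversed by iron, as proof of shortage, but envelope stress produces the same pattern. Efflux loss drives *hutA* through CpxR without raising other Fur targets, and either iron supplementation or loss of vibriobactin synthesis shuts Cpx down.

Our primary outcomes will therefore be mutant-to-wild-type ratios for *hutA*, *irgA*, *tonB1* and *vibF*, calculated with *cpxR* intact and with it deleted from both strains. Elevation of several targets without CpxR will support Fur derepression. An isolated *hutA* increase that requires CpxR will be reported as Cpx activation with no evidence of iron limitation.

A *cpxP* reporter will verify pathway activity. All four strains will receive 130 µM dipyridyl for an hour, with and without equimolar iron, to establish responsiveness. Growth will be compared at low and high iron, with and without siderophore synthesis, and rescue by removing synthesis will suggest siderophore toxicity.

We will draw no conclusions about other media or local iron loss from respiratory proteins.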